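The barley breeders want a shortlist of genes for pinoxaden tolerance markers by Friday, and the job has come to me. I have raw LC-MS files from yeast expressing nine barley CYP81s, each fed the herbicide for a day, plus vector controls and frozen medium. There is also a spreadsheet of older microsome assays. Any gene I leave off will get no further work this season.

The usual approach would be to integrate the benzylic alcohol known from wheat and drop every gene without a peak. That could discard the very genes the breeders need. In a day-long culture, the oxidized aryl methyl group can end up as the carboxylic acid with no alcohol detectable. I cannot rely on yeast reductases to prevent this. They return aldehyde to alcohol, but whatever becomes acid effectively stays there.

So the acid is my leading prediction. Ester hydrolysis gives a starting ion of [M+H]+ 317.186, from which I get 347.160 for the acid, 331.165 for the aldehyde and 333.181 for the alcohol. I will extract all three from the medium runs and zoom in, expecting small peaks. An acid hit must exceed the vector control and be confirmed by fragmentation or a standard.

What would justify dropping a gene? The spreadsheet alone will not, since an enzyme that is silent in microsomes may make acid in cells. A blank culture will not either, since microsomes can reveal activity that cells miss. I will check each enzyme with chlorotoluron, but success there only shows that it works on chlorotoluron. Every pinoxaden negative needs the other assay. Where the two conflict, I will match doses and measure uptake.

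Evidence for the acid comes from limited conditions, and its cause is unsettled. Samples at 1, 3 and 6 hours could catch a passing alcohol, and feeding that alcohol to vector-only yeast would test whether the host can finish the job.

Friday's list will have three categories: turnover confirmed, awaiting a second assay, and undetected in both. Ranking by specific activity must wait for microsomes with quantified P450. I will also explain that P450-dependent acid supports the first hydroxylation without telling us which metabolite accumulates in barley.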